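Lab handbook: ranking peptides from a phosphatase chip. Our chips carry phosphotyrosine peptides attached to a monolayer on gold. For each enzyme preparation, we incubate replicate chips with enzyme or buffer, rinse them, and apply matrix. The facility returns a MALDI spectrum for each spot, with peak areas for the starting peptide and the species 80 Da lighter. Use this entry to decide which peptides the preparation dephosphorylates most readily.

1. Identify what was measured. When activity is inferred from lost antibody staining, bound protein can hide a phosphate and imitate its removal. These spectra show the dephosphorylated product by its mass, and covering a peptide cannot create that peak. Go ahead with the ordinary buffer comparison, without stripping chips or probing for retained enzyme.
2. Discard spots where both peaks are near the noise, because ratios of weak signals are unstable.
3. Calculate apparent conversion as product area / (product area + starting peptide area). This compensates for differences in total signal between spots. Calibrate with standards if you need absolute conversion, since the two forms can ionize differently.
4. Subtract the matching buffer value, because some unphosphorylated peptide may remain from synthesis.
5. Average the replicates and rank the peptides. If the leaders are almost fully converted, repeat with a shorter incubation, since finished reactions conceal differences in rate.
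6. Report peptides with reproducible product above background as substrates under these conditions. The ranking covers only what the chip offered.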